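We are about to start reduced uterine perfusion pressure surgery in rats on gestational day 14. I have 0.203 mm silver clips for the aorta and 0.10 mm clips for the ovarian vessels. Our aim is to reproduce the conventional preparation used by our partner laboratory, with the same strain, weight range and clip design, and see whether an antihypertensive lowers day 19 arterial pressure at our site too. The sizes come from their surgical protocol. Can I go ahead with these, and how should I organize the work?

Yes, use the clips you have. Gap size needs rethinking when an experiment calls for a specified, moderate fall in aortic flow at placement, because the customary clip is nearly occlusive at that moment. Your aim is to repeat the conventional preparation, and that tight restriction is part of what you are repeating. A wider clip might not give you the hypertension you intend to treat.

1. Check every clip against a feeler gauge, and set aside any that have been bent out of size.
2. Choose group sizes from the smallest pressure difference that matters to you, allowing for animals lost to complications. Agree on exclusion rules with your partners beforehand, including how to handle complete litter resorption.
3. Randomize dams to sham or clip surgery, and within each group to drug or vehicle.
4. On day 14, using your approved anesthesia and analgesia, place the 0.203 mm clip on the aorta below the renal arteries and above the iliac bifurcation. Place the ovarian clips on both sides exactly where your partners do. Give shams the same exposure and handling without clips.
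5. Examine hindlimb function on recovery and daily afterward. Expect paraplegia after something approaching one in ten clip operations, and have a humane endpoint ready.
6. Follow your partners' dose, route and schedule. On day 19, measure mean arterial pressure by their technique, with the operator blind to treatment.
7. Count live and resorbed fetuses, and weigh the fetuses and placentas. Losing half or more of a litter is possible with this procedure.
8. With the dam as the experimental unit, compare clipped and sham vehicle groups to confirm hypertension. Then estimate the drug effect among clipped dams, with a confidence interval.

In the paper, give the gaps and clip positions, describe the restriction as severe, and list exclusions by group.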